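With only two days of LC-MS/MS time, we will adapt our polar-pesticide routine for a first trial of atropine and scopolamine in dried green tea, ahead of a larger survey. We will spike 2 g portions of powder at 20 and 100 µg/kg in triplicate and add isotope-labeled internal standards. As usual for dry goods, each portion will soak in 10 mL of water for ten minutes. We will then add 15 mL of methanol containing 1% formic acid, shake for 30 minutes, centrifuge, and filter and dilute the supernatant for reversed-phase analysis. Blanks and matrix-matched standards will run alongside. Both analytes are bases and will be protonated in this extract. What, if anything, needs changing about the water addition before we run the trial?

The soak is there because the pesticide routine was built around moist produce, so dry goods need water to swell and let the solvent in. Tea powder needs that too, and 10 mL on 2 g should wet it with liquid to spare. What's different is the analytes, so let's see what ten minutes in unacidified water could do to them.

Both are esters, which makes me think of hydrolysis. But that needs alkali or heat to be quick, and a tea slurry is mildly acidic. Could rewetting wake up an esterase? In raw flour I'd take that seriously, but green tea is steamed or pan-fired specifically to inactivate its enzymes.

Then there are the polyphenols, which can bind alkaloids, and protonated bases might also stick to acidic sites on the leaf. That binding is reversible, though, and you discard nothing after the soak, so what counts is the final solvent. You end up at about 60% methanol with 0.6% formic acid. The methanol weakens polyphenol binding, the acid largely neutralizes those carboxylate sites, and both alkaloid salts dissolve readily in that mixture. Your labeled standards also go in before the water, so they should track any loss of the spikes.

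Does the water cost too much signal? The low spike puts 40 ng into roughly 25 mL, giving 1.6 ng/mL, or about 0.3 ng/mL if you dilute fivefold. I'd expect that to be measurable for amines that ionize this well. That dilution would also bring the methanol down to 12%, which suits reversed-phase injection. Tea may suppress the signal, but your labeled and matrix-matched standards cover the resulting bias, and the trial itself will show what sensitivity remains.

So I wouldn't change anything about the water addition. Run the trial as planned.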